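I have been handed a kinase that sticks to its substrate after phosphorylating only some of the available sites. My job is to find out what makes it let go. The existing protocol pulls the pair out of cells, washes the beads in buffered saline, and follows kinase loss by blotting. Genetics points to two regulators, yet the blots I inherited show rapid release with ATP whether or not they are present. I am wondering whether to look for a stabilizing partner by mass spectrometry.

Before hunting for a protein, I should ask what is in the active site. A kinase that has just transferred phosphate holds ADP, and getting rid of it may be the slow step the regulators control. Our washes could empty the pocket while leaving the proteins together. ATP would then enter freely, and the regulators would seem unnecessary. So my first move is to put ADP back.

1. I will move the washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Half will get 10 µM ADP and half no nucleotide. I will lengthen this incubation until release by ATP alone stops decreasing. No nucleotide-free wash can follow, since it could undo the loading.
3. Each half will receive buffer, 100 µM ATP, regulators, or ATP plus regulators, with the regulators also tested singly. Replacing ATP with AMP-PNP will show whether binding alone suffices.
4. I will start at 16 °C and sample from zero to 15 minutes, since warmer, longer incubations may permit release without ATP.
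5. I will normalize retained kinase to bead-bound substrate and time zero, then fit F(t) = P + (1 − P)exp(−kt) for the rate constant k and resistant fraction P.

If unloaded beads show a quick drop and a plateau, 1 − P roughly estimates the empty fraction. Loading should shrink that drop, and regulators should bring release back. Free ADP also competes with ATP, so I must titrate their ratio and then fix it across loaded samples.

This approach rests on limited bead data from one complex. Even if it works, I can claim only that the regulators promote ATP-dependent disassembly of the ADP-loaded complex until I measure ADP dissociation directly. If loading changes nothing, I will turn to missing partners, membranes or phosphatases.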